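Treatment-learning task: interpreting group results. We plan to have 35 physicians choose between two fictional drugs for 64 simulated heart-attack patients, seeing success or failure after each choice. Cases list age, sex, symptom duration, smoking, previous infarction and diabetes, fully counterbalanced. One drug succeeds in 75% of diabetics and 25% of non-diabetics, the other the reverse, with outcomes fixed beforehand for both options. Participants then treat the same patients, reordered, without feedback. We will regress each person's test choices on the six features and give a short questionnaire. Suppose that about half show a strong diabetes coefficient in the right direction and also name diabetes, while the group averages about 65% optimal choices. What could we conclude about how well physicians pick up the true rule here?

Let's follow the rule from the feedback to the final score. Diabetes determines which drug is better, and the six binary features give exactly 64 combinations, so none can stand in for diabetes. The fixed outcomes might contain chance associations with other features, but those should be small beside a 75% versus 25% contrast. They could distract some physicians, but would hardly create a strong, correct diabetes coefficient.

Next, the learning passes into test choices on the same patients. Could people simply remember individual outcomes? They would have to retain dozens of very similar cases, each seen once and then reordered. That is unlikely, and it would not readily explain why the same people name diabetes. Their choices and reports support each other.

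Finally, we pool those choices, and here we lose the differences between people. If half choose optimally about 80% of the time and half sit at 50%, we get 65%. The mean therefore fits a mixture of learners and non-learners, and need not describe a typical physician.

We can conclude that about half, roughly 17 or 18 physicians, identified and used the true rule within 64 feedback trials, while the rest showed no comparably clear evidence of doing so. Their individual coefficients will show whether they learned weakly, followed irrelevant features or chose unsystematically. Learning was thus real but uneven, and we should report the proportion and individual scores beside the mean, keeping the claim to this simulated task.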